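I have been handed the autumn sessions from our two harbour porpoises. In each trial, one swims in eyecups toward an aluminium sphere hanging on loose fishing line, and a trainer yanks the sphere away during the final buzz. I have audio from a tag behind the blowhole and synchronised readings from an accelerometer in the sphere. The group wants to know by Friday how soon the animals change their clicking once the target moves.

First I need to decide when the porpoise had anything to hear. The accelerometer will fire as the line straightens and the sphere swivels, yet a swivelling sphere returns almost the same echo. That could add about 100 ms, as much as the latency itself.

So I'll time the pull from the audio. I'll filter to 100–250 kHz, take the Hilbert envelope, and stack the segments following each click into an echogram. Zero goes at the apex of the V, where the sphere stops getting nearer and begins receding. Gradual or hidden turns get dropped.

Next I'll calculate the share of inter-click interval changes that are positive, in 50 ms bins out to 500 ms either side. Latency is the first bin after zero above chance, estimated from 1,000 random pairings that apply one trial's buzz-start-to-zero delay to another's buzz.

The accelerometer gives me pull strength, as gravity-free RMS over 500 ms from its first transient. I'm only inferring that the animals miss the swivel, so I'll check that echo level and slope hold steady through it.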